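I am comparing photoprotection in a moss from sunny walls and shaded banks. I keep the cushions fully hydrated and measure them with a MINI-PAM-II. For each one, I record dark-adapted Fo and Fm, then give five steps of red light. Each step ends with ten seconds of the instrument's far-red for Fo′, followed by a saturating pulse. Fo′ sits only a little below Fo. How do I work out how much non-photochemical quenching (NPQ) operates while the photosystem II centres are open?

Test the fluorometer before interpreting that small gap. Its far-red source can brighten the measuring light, raising Fo′ with no change in the moss. An error of a percent or two can hide much of the quenching.

1. At your usual settings, measure an inert fluorescent standard and calculate g = signal with far-red / signal without. Check for additive offsets with a non-fluorescent blank. Moss cannot serve as the standard, because far-red opens its centres.
2. Divide all readings made under far-red by g.
3. Subtract a constant photosystem I signal from every reading. About 30% of Fo is a starting point for leaves, so measure it in your moss or try a range.
4. Calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1.
5. Take F′ just before each pulse, with centres reopened and the red light off. For each cushion, regress Fm/F′ − 1 on NPQclosed.

The slope estimates NPQopen/NPQclosed from readings too close together for much relaxation to intervene. It should match your direct ratio, with an intercept near Fm/Fo − 1.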